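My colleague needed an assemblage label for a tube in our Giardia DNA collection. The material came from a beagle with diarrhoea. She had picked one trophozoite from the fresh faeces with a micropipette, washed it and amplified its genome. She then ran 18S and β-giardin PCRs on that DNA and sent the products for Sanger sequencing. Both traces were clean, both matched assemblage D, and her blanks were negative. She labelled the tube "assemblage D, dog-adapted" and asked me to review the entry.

Establish first what went into the tube, because that decides how much two matching sequences can tell us. Here it was one washed cell, and her label is right.

Agreement between 18S and β-giardin can mislead when DNA is extracted from whole faeces. Such an extract pools many parasites, which may belong to different assemblages. Both PCRs can favour the host-adapted member and overlook a zoonotic one, particularly B. The animal's zoonotic status then remains undetermined until an assay able to expose the hidden member has worked.

A single trophozoite offers no second population for the primers to pass over. Her task was simply to identify the cell she picked, and two concordant loci are enough for that. Adding glutamate dehydrogenase to search for a co-infection in this tube would serve no purpose.

The ordinary review therefore applies. I checked the blanks, read the traces at the positions that separate the assemblages, and compared both sequences with the references. I approved the tube's entry as assemblage D without further testing.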